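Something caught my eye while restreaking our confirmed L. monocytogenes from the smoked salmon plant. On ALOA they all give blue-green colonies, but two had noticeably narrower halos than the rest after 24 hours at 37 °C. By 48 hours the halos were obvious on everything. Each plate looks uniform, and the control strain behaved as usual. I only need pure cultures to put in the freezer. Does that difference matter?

No, it doesn't matter for freezing. Halo width reflects phospholipase activity, which varies between L. monocytogenes strains, and some need 48 hours to show it clearly. With confirmed isolates, uniform plates and a normal control, you can go ahead.

Subculture one well-isolated colony of each onto TSYEA or BHI agar overnight at 37 °C. Make a heavy suspension on beads or in broth with 15 to 20% glycerol, and store at -80 °C. Note the slower halos in those two records so that whoever revives them knows what to expect.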